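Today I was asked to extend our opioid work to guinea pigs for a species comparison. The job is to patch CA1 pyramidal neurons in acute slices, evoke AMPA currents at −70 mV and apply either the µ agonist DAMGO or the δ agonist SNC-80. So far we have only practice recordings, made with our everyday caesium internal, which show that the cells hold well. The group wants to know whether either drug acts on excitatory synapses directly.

The pipette solution could decide my answer before any drug arrives. Losing native polyamines unblocks calcium-permeable AMPA receptors and can double the current or more, even at this voltage. Since δ agonists, like tianeptine, apparently remove that same block, I might see nothing and wrongly credit interneurons with everything.

So I will add 100 µM spermine, block GABA-A and NMDA receptors, and follow responses from the moment of rupture. The average at 10–15 minutes should roughly equal that of the opening 30 seconds. Then I will apply 1 µM SNC-80 or 30 µM DAMGO to an unpotentiated pathway and measure 10–20 minutes later.

This reasoning rests largely on juvenile mice, and reports conflict. Interleaving spermine-free cells will tell me whether it applies to guinea pigs.

DAMGO needs extra care. Its spermine dependence is untested, and direct µ enhancement is contested, with some agonists only disinhibiting despite intact polyamines. I will therefore also record field responses with and without GABA-A blockade. If blockade abolishes the increase, I will favour disinhibition.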